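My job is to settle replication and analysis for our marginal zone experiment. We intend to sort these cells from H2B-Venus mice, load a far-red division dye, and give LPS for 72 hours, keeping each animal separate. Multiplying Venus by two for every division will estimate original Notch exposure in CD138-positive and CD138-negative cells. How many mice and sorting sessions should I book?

Pseudoreplication needn't trouble me, because separate animals supply independent values. Before counting them, though, I notice that we're running a decay law backward with one rate for cells of different fates. If fate affects the rate, the reconstruction is biased, and replication merely tightens the interval around a wrong answer. Any additional Venus loss in CD138-positive cells would lower their estimated exposure, inviting the claim that poorly signaled cells make plasmablasts.

This reporter can't be treated as Notch history plus dilution. Generation for generation, cells with more CD138 are more often Venus-low. Chromatin reorganization or degradation might explain that, but so might the founders: about half of marginal zone cells are dim before culture while high in Hes1, and their Irf4 and Blimp1 suggest a head start.

I'll book a pilot sort first. I'll gate at the histogram's valley, record the dim percentage and bright median, and save both fractions for Hes1 measurement. Each gets its own culture. Within CD138 bins, I'll compare background-subtracted Venus after n divisions with F0/2^n, where F0 is the starting value, keeping only predictions above background. Lower values would argue against back-calculation. Then I'll set mouse numbers from the pilot's variation, allowing two founder cultures per animal.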